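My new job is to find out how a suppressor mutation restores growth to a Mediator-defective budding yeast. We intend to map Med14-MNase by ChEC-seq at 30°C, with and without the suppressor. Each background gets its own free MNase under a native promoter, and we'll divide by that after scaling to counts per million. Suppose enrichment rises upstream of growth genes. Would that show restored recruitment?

I would be crediting a ratio's improvement to its top half, although the intervention can touch both halves. A shrinking denominator looks just like success. In zebrafish genome editing, a modified guide can raise the correct fraction of edits mainly by producing fewer faulty ones, with no detectable gain in correct edits.

For me, fusion cuts stand where the correct edits do, and free-MNase cuts stand for the edited total. The suppressor could change the control's expression or its access to chromatin, shifting its signal even after scaling. Should that signal fall, I'd announce a rescue of binding that never occurred. Whether it does fall has to be measured.

So westerns of fusion and free enzyme come first, along with an overlay of scaled control tracks. A difference in either means switching to a reference inside each library. I'll divide signal in the 500 bp before each transcription start by signal in the 500 bp centered on that gene's transcription end site, which is open but should lack Mediator. Provided the suppressor doesn't selectively alter those ends, I can compare log2 ratios across the growth genes. I'll score free MNase separately, and withhold any claim of recruitment if it shifts as much as the fusion.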